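Shine a laser through a vaccine candidate designed to form particles, and you may detect none. The candidate can still induce a strong antibody response, possibly because it assembles weakly in tissue. Make particles a condition of animal testing, and you will never find that out.

Protein identification software has a comparable blind spot. It usually considers only fragments in which the digesting enzyme has skipped at most two cutting sites. Rapid digestion can leave many with more, and these go unnamed. Both procedures turn a reasonable expectation into a barrier.

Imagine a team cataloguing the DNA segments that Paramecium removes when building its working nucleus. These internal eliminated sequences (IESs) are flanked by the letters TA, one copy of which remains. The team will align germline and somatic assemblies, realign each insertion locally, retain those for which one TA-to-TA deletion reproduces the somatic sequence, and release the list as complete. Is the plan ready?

Here too, candidates are dismissed with no second source of evidence, so an unusual class could disappear whole. The single-deletion test is the barrier, and the counterparts of those overlooked fragments are IESs separated by just a few retained letters. Software aligns such a pair as one insertion. Deleting it from end to end removes letters that the cell keeps, so both elements are generally rejected. The catalogue would probably fall a few percent short, although the frequency of pairs is unmeasured.

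Before release, the team should gather the rejects, plus sites detected only by raw reads whose alignments stop abruptly, and test them as pairs. Spacers may be one letter long. Each part must be TA-bounded and at least about 26 letters, and removing both must reproduce the somatic sequence exactly. Reads crossing the spacer and outer junctions should then be used to confirm each split.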